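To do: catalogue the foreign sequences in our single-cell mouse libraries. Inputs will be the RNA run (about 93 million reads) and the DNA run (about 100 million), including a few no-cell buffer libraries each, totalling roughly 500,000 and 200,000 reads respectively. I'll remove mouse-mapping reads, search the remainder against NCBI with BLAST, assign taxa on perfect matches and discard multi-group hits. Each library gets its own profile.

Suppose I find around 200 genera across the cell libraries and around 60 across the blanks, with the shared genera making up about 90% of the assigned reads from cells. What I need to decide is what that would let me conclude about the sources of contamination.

The first thing I would weigh is whether your blanks are too shallow to represent the contaminants, since they hold only about 0.5% and 0.2% of their runs. Total reads exaggerate that disadvantage, though, because most reads from cells will be mouse. Even if only roughly 10,000 blank reads were assigned, a genus making up 0.1% would be expected about ten times. To miss the dominant contaminants, the blanks would have to be far poorer than that, and your 90% overlap would itself show that they had captured them. Depth and the small number of blanks do matter for rare genera, so 200 versus 60 is unsurprising even with a common source.

I would also consider whether reads misassigned from cell libraries could manufacture the overlap. Such reads would resemble the whole pool, which should be mostly mouse. Index misassignment usually affects roughly 1% of reads or less, spread across all libraries, so it is unlikely to supply most of the foreign reads in a few blanks. Your mapping step checks this for free: blanks with the same mouse-to-foreign ratio as the cells would be suspect, while blanks strongly enriched for foreign reads contain their own contamination.

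You could reasonably conclude that most assignable foreign sequence enters through things that cells and blanks share, such as buffer, enzymes, plasticware and handling. The blanks represent that dominant background adequately, although they cannot identify the responsible reagent or step. The roughly 140 or more genera seen only with cells account for just 10% of assigned reads, and their absence from blanks does not show that they came from the mice or cell isolation. Compare RNA and DNA runs separately, subsample cell libraries to the blanks' assigned depth, and follow up genera that remain abundant and recurrent only in cells. These proportions apply to reads that pass your perfect-match filter, which will miss poorly catalogued organisms.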